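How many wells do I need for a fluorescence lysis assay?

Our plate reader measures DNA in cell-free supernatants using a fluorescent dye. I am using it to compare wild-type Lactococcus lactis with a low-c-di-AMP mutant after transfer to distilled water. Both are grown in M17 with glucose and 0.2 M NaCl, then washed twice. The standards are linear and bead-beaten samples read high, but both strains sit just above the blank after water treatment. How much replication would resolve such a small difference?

Change your culture medium before adding wells. Both M17 and added salt can protect this kind of mutant from later lysis, and washing does not undo that. Your reader can only detect DNA that escapes.

Pass both starters 1:100 into glucose-yeast extract broth without NaCl, grow to roughly OD600 0.5, and repeat your measurement. Keep one salted mutant culture as a rescue control. If the mutant needs salt to grow, give both strains the minimum that works. Support for this comes only from qualitative gels, so put both media on your first plate.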